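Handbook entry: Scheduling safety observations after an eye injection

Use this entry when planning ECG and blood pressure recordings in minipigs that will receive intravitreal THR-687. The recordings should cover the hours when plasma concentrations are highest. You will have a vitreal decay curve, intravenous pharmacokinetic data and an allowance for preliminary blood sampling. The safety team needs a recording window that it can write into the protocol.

1. Provisionally book recordings that extend beyond the first day. In minipigs and rabbits, THR-687 appears in plasma quickly but has a broad maximum at roughly 12–24 hours. A model that empties the vitreous straight into blood puts it near two hours, so a session based on that prediction would end too soon.

2. Fix the vitreal elimination rate, k1, from the decay curve, and the systemic rates from the intravenous data. This leaves the intravitreal plasma data to determine the delay.

3. Simulate both direct transfer and transfer through one transit compartment. With A as the amount in vitreous and B as the amount in transit, use dA/dt = −k1·A and dB/dt = k1·A − k2·B. Start A at the total injected dose and B at zero, and send k2·B into the central compartment. Include k2 within threefold of k1 as just one scenario, since its value must come from fitting.

4. Run a pilot at one dose, because timing differs between labs and drugs. Draw blood densely from the first hour through about three vitreal half-lives, then sparsely to six. If the first sample is highest, sample earlier, as the maximum may already have passed.

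5. Overlay the direct prediction and compare the rise, peak and tail. Do not judge by total area under the curve, which is unchanged by a delay when clearance is linear and the whole dose reaches blood.

6. Retain the direct model if the shapes agree. If the measured peak is clearly later, fit k2, along with the central volume if the intravenous estimate was imprecise. Inspect the shape again, because even this much better description of THR-687 peaks somewhat early.

7. Give the safety team a window spanning the whole measured plateau, and extend its late end wherever the pilot concentrations stay high longer than the fitted curve.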